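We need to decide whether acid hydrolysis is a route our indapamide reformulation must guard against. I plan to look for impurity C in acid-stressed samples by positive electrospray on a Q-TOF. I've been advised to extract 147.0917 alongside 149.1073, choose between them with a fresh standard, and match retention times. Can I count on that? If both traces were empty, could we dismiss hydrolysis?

You can count on it to cover the signal that 149.1073 alone would miss, but empty traces would not rule out hydrolysis. Impurity C may appear mainly at 147.0917, so follow the advice. Use separate ±0.003 Da windows, and select an ion that follows the fresh standard's main UV peak. If only 147.0917 shows, verify the standard by NMR or against a new lot. Keep the retention match, because protonated 2-methylindol-1-amine has an identical mass, and confirm their separation if that compound is available.

Hydrolysis can still leave no detectable impurity C. In 0.1 N hydrochloric acid at 70 °C for 24 hours, indapamide gives dehydro-indapamide, 3-methylcinnoline and 4-chloro-3-sulfamoylbenzoic acid without it.

Run both polarities, adding 145.0760 for 3-methylcinnoline in positive mode and 233.9633 for the benzoic acid in negative mode. Compare product amounts with parent loss, for example by quantitative NMR. If the parent holds steady and no products form, treat it as stable under that stress. If the benzoic acid grows as the parent falls, design against hydrolysis even with both impurity C traces empty.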